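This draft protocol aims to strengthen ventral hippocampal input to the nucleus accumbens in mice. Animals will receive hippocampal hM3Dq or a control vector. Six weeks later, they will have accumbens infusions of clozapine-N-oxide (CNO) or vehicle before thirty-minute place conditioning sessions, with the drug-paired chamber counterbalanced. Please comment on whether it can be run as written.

Chamber bias, the usual objection, is handled by the counterbalancing.

My comment concerns relocating a tool from soma to synapse. A signaling pathway meets different effectors there, so excitation in one place may become inhibition in the other. Should that happen in hippocampal axons, a lack of preference could be misread as showing that stronger input isn't rewarding.

At rat ventromedial prefrontal synapses in amygdala slices, terminal hM3Dq can diminish evoked currents by about a third, through an unknown mechanism. The evidence is narrow and other labs' findings are mixed, so for your mice this is only a suspicion. Establish the direction first:

1. Express channelrhodopsin in the hippocampus, with or without hM3Dq, for six weeks.
2. In accumbens slices lacking hippocampal somata, record light-evoked currents near 100 pA at −70 mV in picrotoxin.
3. Compare five stable baseline minutes with the final five in 10 μM CNO, testing for change in either direction.
4. Start conditioning only if transmission rises, and does so only with hM3Dq.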